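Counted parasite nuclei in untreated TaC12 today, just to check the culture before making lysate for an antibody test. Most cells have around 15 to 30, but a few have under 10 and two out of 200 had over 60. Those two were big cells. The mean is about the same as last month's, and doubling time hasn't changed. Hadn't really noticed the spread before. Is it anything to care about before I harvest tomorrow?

No, that sounds like a normal TaC12 culture, so harvest tomorrow as planned. Nuclear number varies with cell cycle stage and how evenly the schizont splits at division. Two big cells out of 200 are unremarkable, and have probably missed a division while the parasite kept replicating. Your steady mean and doubling time are what matter, and a lysate averages out the spread anyway.

Take the cells while they are still subconfluent, wash twice in cold PBS to remove serum, and lyse on ice with protease inhibitors. If the antibody is against a parasite protein, run uninfected bovine cell lysate alongside, since most of your sample will be host protein and you'll want to recognise any cross-reacting bands.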